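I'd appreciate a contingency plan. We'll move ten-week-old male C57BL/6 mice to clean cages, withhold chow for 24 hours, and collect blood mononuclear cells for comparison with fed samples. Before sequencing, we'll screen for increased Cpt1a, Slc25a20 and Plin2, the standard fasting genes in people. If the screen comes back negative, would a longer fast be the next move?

Your screen is standard in a species other than the one you're studying. When a control is transplanted like that, its silence is ambiguous, because the new organism may express its response elsewhere. Strengthening the treatment won't tell you whether the original was adequate.

These human PPARα markers could have you stressing mice that had already responded. At 24 hours, mouse cells can lower Plin2 and leave Cpt1a and Slc25a20 essentially unchanged. We don't know why, and not every lab sees it, so verify it in your colony.

Keep the duration and assay Srebf1, Insig1 and Scd1, which should fall as the SREBP-1 pathway is repressed. Confirm lower glucose and insulin, with β-hydroxybutyrate near 1 mM. If these genes stay flat despite those changes, examine baseline feeding, detection limits and cell composition. If they fall, proceed to sequencing.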